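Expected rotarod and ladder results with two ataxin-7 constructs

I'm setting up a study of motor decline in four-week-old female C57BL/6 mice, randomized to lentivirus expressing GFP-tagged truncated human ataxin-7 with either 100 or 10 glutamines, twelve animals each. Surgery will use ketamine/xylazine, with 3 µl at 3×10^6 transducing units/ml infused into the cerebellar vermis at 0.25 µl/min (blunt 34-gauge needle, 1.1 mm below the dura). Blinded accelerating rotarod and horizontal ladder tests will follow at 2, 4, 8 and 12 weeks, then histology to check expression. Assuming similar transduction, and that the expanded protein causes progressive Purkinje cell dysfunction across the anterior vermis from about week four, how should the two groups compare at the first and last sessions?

The groups should perform about equally at two weeks. By twelve weeks, the 100Q mice should fall from the accelerating rotarod sooner and make more slips and missed steps on the ladder than the 10Q mice, probably crossing more slowly too.

The first session comes before your assumed onset of dysfunction. Lentiviral expression should be established by then, but the expanded protein will not yet have impaired Purkinje cell output enough to affect movement. Any lingering effect of the injection could lower early scores, but both groups receive the same anaesthetic, needle track and volume, so it should not separate them.

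The detail I would pause over is the dose, since 3 µl at that titre is only about 9,000 transducing units. That would matter if it left just a small patch of affected cells for the surrounding cerebellum to compensate for. However, titres measured on cultured cells translate only loosely into neurons transduced, and your premise is dysfunction across the anterior vermis. With that coverage, the nominal dose does not alter the prediction, and your planned histology will show the extent of expression.

The anterior vermis helps control posture and limb coordination during walking, which both tasks demand. By the last session, its Purkinje cells will have been deteriorating for about eight weeks, and they need not die for performance to suffer. Expect little or no difference at four weeks, an emerging gap around eight, and the clearest separation at twelve. The 10Q mice should stay stable or improve with practice, so part of the rotarod deficit may appear as a failure to improve.

Twelve mice per group is reasonable for detecting a moderate to large deficit. Analyse the group-by-time interaction with each mouse as the experimental unit, because the widening gap is the signature of progressive, expansion-dependent impairment.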